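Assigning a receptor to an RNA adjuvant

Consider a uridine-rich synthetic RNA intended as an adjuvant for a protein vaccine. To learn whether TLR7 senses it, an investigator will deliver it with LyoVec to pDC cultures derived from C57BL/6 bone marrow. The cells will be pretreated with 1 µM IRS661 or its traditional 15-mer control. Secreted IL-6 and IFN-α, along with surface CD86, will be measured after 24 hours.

The telling detail is that IL-6 will be judged against the 15-mer. At 1 µM, this supposedly inactive oligonucleotide elicits strong IL-6 and moderate IFN-α from such cultures with no agonist present. It also adds to the IL-6 evoked by polyU or influenza while leaving their IFN-α nearly untouched. Lower IL-6 with IRS661 than with the 15-mer could thus be mistaken for evidence that TLR7 senses the adjuvant.

Begin instead with a fully phosphorothioated scramble of IRS661 at the same molarity, and qualify it as follows.

1. Prepare vehicle, 15-mer and scramble wells, with the oligonucleotides at 1 µM.
2. Give half of each set the adjuvant in LyoVec and the other half LyoVec alone. The 15-mer induces IFN-α even when this reagent is its only partner.
3. At 24 hours, measure IL-6, IFN-α and CD86.
4. Require the scramble to equal vehicle on all three, both with and without adjuvant.
5. Replace it if it increases a readout. If it decreases one, replace it or repeat the test with less of both scramble and IRS661.
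6. When replacing it, put two fresh scrambles through these steps, choosing ones free of the inhibitor's 5′ inhibitory motif, CpGs and guanine runs.

Is a scramble certain to solve the problem? No, it is not. The existing one leaves IL-6 and IFN-α unaltered at 1 µM in virus-stimulated 129S7 cultures, but it has yet to be shown better than the 15-mer under matched conditions, or silent in C57BL/6 cells or without agonist. The rules for designing replacements offer no guarantee either, since the 15-mer stimulates despite lacking CpGs and long guanine runs.

Run the qualifying plate first, and attribute the adjuvant response to TLR7 only if IRS661 reduces it relative to a control that has passed.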